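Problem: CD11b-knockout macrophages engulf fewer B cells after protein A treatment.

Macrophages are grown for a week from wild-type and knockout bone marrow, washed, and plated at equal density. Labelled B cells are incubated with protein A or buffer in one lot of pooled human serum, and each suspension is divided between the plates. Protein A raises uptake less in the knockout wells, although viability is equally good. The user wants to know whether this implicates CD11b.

Read this as evidence that CD11b contributes to uptake in this assay. Subtract buffer uptake within each genotype, then report the genotype difference with a confidence interval, treating marrow donors as the replicates.

In living mice, protein A forms complexes with each animal's own IgG, so a knockout can respond poorly just because its antibodies differ. There you would supply identical IgG before crediting the gene. Here, one serum lot already gives every well the same amount and subclass mixture, so no supplementation is needed.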